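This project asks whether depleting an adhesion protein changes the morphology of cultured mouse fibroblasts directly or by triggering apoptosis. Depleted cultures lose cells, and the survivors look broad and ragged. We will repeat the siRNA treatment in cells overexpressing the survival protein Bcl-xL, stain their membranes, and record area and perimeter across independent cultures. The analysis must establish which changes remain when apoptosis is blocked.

Include Bcl-xL with control siRNA, and compare shapes at similar cell sizes. In fly intestinal stem cells, the apoptosis inhibitor DIAP1 can cause enlargement by itself, and bigger cells are more convoluted, so blocking death can imitate a persistent defect. That evidence does not cover Bcl-xL or fibroblasts, so we will check both effects against vector controls. Enlargement will count as persistent only if it exceeds that with Bcl-xL alone. If form factor (4π × area/perimeter²) varies with area, we will compare culture medians within an area band common to all groups.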